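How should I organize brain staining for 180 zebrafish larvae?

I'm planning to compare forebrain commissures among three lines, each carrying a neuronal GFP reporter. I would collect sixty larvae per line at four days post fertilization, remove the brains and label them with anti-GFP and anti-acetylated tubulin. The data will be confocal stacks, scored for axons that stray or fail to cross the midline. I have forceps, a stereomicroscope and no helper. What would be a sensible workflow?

Best answer: Try fixing in trichloroacetic acid (TCA) and digesting briefly with collagenase. Larvae treated this way can come apart with a gentle swirl and release whole brains, which could spare you 180 tedious dissections. At four days, both of your antibodies stain such brains well enough to show cell bodies and detailed projections.

There is no established yield, so start with about ten spare larvae.

1. Anesthetize them and fix in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) with 1% Triton X-100. Allow several hours at room temperature or a night at 4°C.
2. Rinse several times in PBST, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes.
3. Watch the tube. As soon as the bodies begin to separate, or at 20 minutes, stop the enzyme with several PBST washes.
4. Swirl gently in a dish of PBST, pick out the brains and count the intact ones. Many will still have the spinal cord attached.
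5. Block for an hour in PBST containing 5% normal goat serum and 2% bovine serum albumin.
6. Apply both primaries at 1:1,000 overnight at 4°C. Wash, then give the secondaries at 1:500 another night at 4°C. You need neither methanol nor proteinase K.
7. Mount in PBS in a well cut from layers of electrical tape, just deep enough that sliding the coverslip rolls the forebrain into view.

Stain a few hand-dissected siblings in parallel, using your normal fixative, and compare the commissures. If the released brains are in pieces, shorten the digestion, and if they remain inside the heads, lengthen it. Should the commissures survive only in the dissected siblings, stay with forceps. If you recover enough brains and can follow their crossing axons, put all three lines through TCA and collagenase.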